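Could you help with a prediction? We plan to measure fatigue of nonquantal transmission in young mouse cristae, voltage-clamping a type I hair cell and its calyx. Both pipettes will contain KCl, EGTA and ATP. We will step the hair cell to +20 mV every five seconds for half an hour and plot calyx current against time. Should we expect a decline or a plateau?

You could see either, and a plateau would be ambiguous. You are judging the survival of a process from its output, while the apparatus can generate a similar output unaided. In any such endurance test, the apparatus may take over when the preparation fails, making it seem to last longer than it does.

In your case, a hair cell pipette that loses its seal can go on evoking time-locked calyx currents, complete with fast and slow components. The probable reason is that each depolarization pushes K+ from the tip. You might call the synapse tireless after you had lost the hair cell.

Give every point on your plot its own evidence of an intact cell. Keep the raw presynaptic current, interleave ±10 mV steps around −100 mV, and confirm that membrane capacity transients persist alongside voltage-gated currents and tails. Watch also for calyx jumps becoming symmetric at onset and offset, and for the evoked time constant matching, within about 10%, that from a +10 mV calyx step. Both suggest the artifact. End each time course at the last block with a sound presynaptic record, however healthy the later responses look.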